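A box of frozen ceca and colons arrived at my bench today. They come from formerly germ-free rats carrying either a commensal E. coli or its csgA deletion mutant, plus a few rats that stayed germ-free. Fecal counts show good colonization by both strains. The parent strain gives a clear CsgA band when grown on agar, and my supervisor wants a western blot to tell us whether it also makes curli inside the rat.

My first thought was to reuse our plate protocol, with its one formic acid treatment. However, fibers in gut tissue can come through that treatment still too large to enter the gel. If I then trimmed off the wells, I would discard the evidence and call the rats negative. I will book a little over three days for three acid cycles.

1. I will powder each tissue under liquid nitrogen, making sure to include the cecum, which often gives stronger bands.
2. I will boil 50 mg for 10 minutes in 500 µL of SDS sample buffer, pellet it at 25,000 × g for 5 minutes, and wash twice with 500 µL of water.
3. In the hood, I will disperse the pellet in 500 µL of 90% formic acid. The entire suspension then gets 1 hour at −80°C and 24 hours on an acid-compatible lyophilizer.
4. I will do step 3 a second and a third time with new acid.
5. I will add 50 µL of 1× SDS sample buffer, resuspend, spin for 2 minutes at 25,000 × g, and load 20 µL of supernatant straight away, unboiled.
6. I will run a 5% stacking and 12% resolving gel, transfer all of it, wells included, and probe for CsgA.

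I am looking for monomer near 15–17 kDa and dimer at double that, beside acid-treated purified curli. Material that stains only in the well gets more cycles before I score it. Identically processed mutant and germ-free tissues will tell me whether that staining is specific.

The evidence comes from Salmonella in mice, so its extension to E. coli in rats is untested. I will give equal aliquots zero, one and three cycles and watch for signal moving from well to bands. A spike cannot replace this check, since purified fibers may dissociate more easily. I will blot several rats and report each beside its bacterial count.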